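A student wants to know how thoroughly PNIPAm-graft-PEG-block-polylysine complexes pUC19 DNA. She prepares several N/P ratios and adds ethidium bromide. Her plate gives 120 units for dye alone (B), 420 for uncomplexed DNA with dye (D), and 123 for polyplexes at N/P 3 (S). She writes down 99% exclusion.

**What has she assumed?**

She assumes the polymer leaves the background unchanged. Yet it can quench ethidium by approximately 25%, so a reading near B can mask accessible DNA.

**What should she do?**

Since that estimate is uncertain, she should measure identically treated, DNA-free polymer and dye wells (P) at every concentration, alongside her samples. Residual fluorescence is then 100 × (S − P)/(D − B).

**Suppose P were 90. What would change?**

Residual fluorescence would be 100 × 33/300, or 11%, making exclusion 89%. She would have understated dye accessibility elevenfold.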